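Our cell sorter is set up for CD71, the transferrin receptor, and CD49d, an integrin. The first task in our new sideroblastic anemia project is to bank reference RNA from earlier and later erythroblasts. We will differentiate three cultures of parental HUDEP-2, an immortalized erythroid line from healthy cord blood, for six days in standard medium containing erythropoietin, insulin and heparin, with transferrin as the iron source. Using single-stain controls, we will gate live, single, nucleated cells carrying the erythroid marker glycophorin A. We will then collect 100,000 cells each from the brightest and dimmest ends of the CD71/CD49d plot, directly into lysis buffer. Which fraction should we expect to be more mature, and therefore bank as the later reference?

Both CD71 and CD49d are abundant on early erythroblasts and decline during terminal maturation, as iron demand and adhesion requirements fall. CD71 can rise early in differentiation and remains fairly high until late, so it orders neighbouring stages imperfectly. By day six, however, HUDEP-2 cultures normally contain a spread of intermediate and late erythroblasts, and taking opposite extremes of two markers avoids most of the overlap. Shrinking cell size lowers both signals in the same direction.

CD71 also responds to iron, rising with scarcity and falling with excess. That could separate brightness from maturity in cells with defective heme synthesis or iron handling. These are parental cells from a healthy donor, though, and both fractions share the same transferrin-containing medium. The disease under study has no bearing on this sort, and CD49d provides a second indication of stage.

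The dim end could also collect unwanted events, including debris, dead cells, reticulocytes and expelled nuclei. The viability, nucleation and glycophorin A gates remove most of these. Some membrane-wrapped nuclei or early apoptotic cells may pass, but HUDEP-2 enucleates inefficiently, and such events carry little RNA, so they should not dominate the sample.

Contamination by earlier cells could count for more, because they contain more RNA than late ones. If two percent of the dim fraction were early cells with three times the RNA, they would supply about six percent of the total. That would soften the contrast slightly without reversing it, which is acceptable for references defined as earlier and later. Direct lysis also leaves no opportunity for stray immature cells to multiply, and three cultures will reveal ordinary variation between preparations.

The CD71-dim, CD49d-dim fraction is very likely to be the more mature and should be banked as the later reference, with the double-bright fraction as the earlier one. The sort can go ahead as planned.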